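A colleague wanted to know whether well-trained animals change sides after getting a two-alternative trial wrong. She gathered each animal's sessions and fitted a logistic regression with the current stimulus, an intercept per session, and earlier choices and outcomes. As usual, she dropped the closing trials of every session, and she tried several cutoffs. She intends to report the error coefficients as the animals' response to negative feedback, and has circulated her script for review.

These coefficients could have the wrong sign, so the main analysis should separate engaged from disengaged trials. Animals sometimes ignore the stimulus and stay on one side. Experts make few other mistakes, so those episodes weigh heavily among errors and can make animals that switch look like animals that repeat. Trimming misses episodes followed by recovery, which is why agreement between cutoffs proves little. Session intercepts can miss them too.

I suggest the following revision.

1. Within sessions, set win_k to the choice k trials ago (right +1, left −1) if it was rewarded, and zero otherwise. Define err_k likewise for errors. For each animal, fit logit P(right) = session bias + stimulus terms + Σ(a_k·win_k + b_k·err_k) over about seven lags. Negative b_k means switching.
2. Plot b_k against lag, and repetition probability against the number of consecutive errors. Positive weights that barely decay and a climbing repetition curve both point to contamination.
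3. Fit a GLM-HMM, in which each hidden state has its own logistic choice model with stimulus and bias inputs. Use several initialisations, and compare one to four states by likelihood on held-out sessions. Leftward and rightward disengagement may each need a state.
4. Recognise engaged states by steep psychometric curves and rare mistakes on easy trials. Assign trials at a posterior probability of 0.8, then try other thresholds.
5. Refit engaged and disengaged trials separately, taking lags from the unbroken sequence. Show both beside the pooled fit, with intervals across animals and error counts. Scarce engaged errors will limit precision.
6. Redraw both diagnostic plots for engaged trials. Removing repetitive runs can manufacture switching, so also simulate animals that change state but have no history effects, run the entire procedure, and compare the real weights with that null distribution.

The pooled fit can stand if one state predicts equally well and neither warning appears. Evidence for reversal is limited to one task, without a direct comparison against trimming, so test for switching and never adjust the states to obtain it.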